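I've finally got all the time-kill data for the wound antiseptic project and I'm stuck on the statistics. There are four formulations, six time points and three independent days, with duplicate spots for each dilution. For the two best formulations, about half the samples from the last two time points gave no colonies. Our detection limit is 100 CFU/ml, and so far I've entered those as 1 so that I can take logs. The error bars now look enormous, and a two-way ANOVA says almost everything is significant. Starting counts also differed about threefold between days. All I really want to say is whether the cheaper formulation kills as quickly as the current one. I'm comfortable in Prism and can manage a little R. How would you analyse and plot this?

I'd treat this as a non-inferiority question: is the cheaper formulation worse by more than an acceptable margin? Your ANOVA doesn't test that, and entering blanks as 1 inflates both the kill and the scatter.

1. Combine duplicate spots, so that n is three days. Record samples with no colonies as below 100 CFU/ml.
2. Calculate log10 reductions from each day's starting count, which handles the threefold differences. Blanks become "at least" values.
3. Plot log10 CFU/ml against time, with one panel per formulation and one line per day. Draw the detection limit at 2 and put blanks on it as open symbols.
4. Choose a margin, perhaps 0.5 log, and one time point on practical grounds, ideally where both formulations remain countable.
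5. Run a paired t test in Prism on those reductions, pairing by day. Report cheaper minus current with its 90% confidence interval. A lower bound above minus 0.5 supports non-inferiority.

If the time that matters includes blanks, use censored regression on log counts, with survreg in R, a Gaussian distribution, left censoring at 2, and formulation and day as predictors. With so few data, simply reporting each day's first time point reaching a 3-log kill may be more convincing.

A wide interval means inconclusive, and the remedy is more days, plating larger neutralised volumes.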